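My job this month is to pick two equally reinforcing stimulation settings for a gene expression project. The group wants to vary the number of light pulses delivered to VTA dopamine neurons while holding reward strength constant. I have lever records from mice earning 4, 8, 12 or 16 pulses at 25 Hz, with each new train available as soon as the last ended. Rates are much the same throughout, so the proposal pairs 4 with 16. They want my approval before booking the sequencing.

I cannot call these settings matched from these records. With no wait between rewards, both may push the mice to their physical limit. If 4 pulses are actually weaker, the expression comparison will confound pulse number with reward strength.

Before approving, I will retest without cues and with a 1 s lockout following the end of each train. Each setting gets its own session of 10-minute blocks at 0, 1, 3, 10 and 0 s, the last to check recovery. I will analyze square-rooted presses from the closing five minutes of each block for a within-mouse interaction between setting and lockout. A pair is a plausible match only if its rates stay close at a wait that separates other trains and leaves both off the floor. I expect 4 pulses to drop well below 16.

The useful wait is poorly established and differs among labs, so I must find ours. Mice can falter at 3 s, while rats can manage 20 s. I will cross-check with ratios of 5–10, knowing that these have support for rat frequency comparisons only and that high ratios can wipe out responding.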